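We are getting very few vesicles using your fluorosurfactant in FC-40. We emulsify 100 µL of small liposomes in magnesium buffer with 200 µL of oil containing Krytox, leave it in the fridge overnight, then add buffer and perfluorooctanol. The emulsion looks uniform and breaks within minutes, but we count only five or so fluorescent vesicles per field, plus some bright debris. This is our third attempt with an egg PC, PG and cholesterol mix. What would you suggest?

The most likely problem is that the liposomes aren't fusing into a complete bilayer at the droplet surface, usually because the Krytox or magnesium level is off. A uniform emulsion only shows that the surfactant is stabilising the droplets.

Before adding perfluorooctanol, image a few droplets, ideally by confocal. You want a smooth fluorescent ring with a dark interior, and what you see tells you which fix to try.

1. An evenly bright interior means poor recruitment. Check that your Krytox is the carboxylic acid form, 157 FSH, rather than a lubricant oil. Try 2.5, 5 and 10 mM with about 1.4 wt% fluorosurfactant and 10 mM MgCl2. Use Tris or HEPES without EDTA or phosphate.

2. Bright clumps suggest that magnesium is aggregating the liposomes first, which would also explain the debris. Use freshly extruded liposomes with 20 to 30 mol% PG and about 20% cholesterol, and add magnesium immediately before emulsifying.

3. Faint or patchy rings suggest too little lipid. Start at 1.5 to 2 mM. Smaller droplets need more, so vortex more gently if yours are below about 10 µm.

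4. Good rings mean that you are losing vesicles during release. Warm the emulsion to room temperature, overlay 100 µL of buffer matched in osmolarity, and run 100 µL of perfluorooctanol down the wall. Leave it for 30 minutes without shaking, then collect the top layer with a cut tip, avoiding the interface.

Count in a BSA-coated chamber with a spacer, since these vesicles readily burst on bare glass in magnesium. Using about 200 mM sucrose inside and osmotically matched glucose outside also settles them into one focal plane within about 30 minutes.

Alongside your next attempt, run 70:30 DOPC/DOPG as a control. If only that works, replace the egg PC, which oxidises readily, and add cholesterol back gradually. If both fail, send us the droplet images, concentrations and surfactant lot number.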